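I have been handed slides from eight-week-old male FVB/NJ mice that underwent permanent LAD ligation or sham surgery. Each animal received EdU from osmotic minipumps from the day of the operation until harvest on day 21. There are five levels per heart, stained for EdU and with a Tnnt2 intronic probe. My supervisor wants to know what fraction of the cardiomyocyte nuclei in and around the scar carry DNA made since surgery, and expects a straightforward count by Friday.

EdU records only the DNA synthesis that happens while it is available. That causes trouble when ligated mice get a few injections in the first week. In adult males of this strain, cardiomyocyte synthesis appears to peak around days 12–15, and early pulses catch about a tenth as much or less.

These animals, however, had pumps running through day 21. Their exposure covers the early days, the expected peak and several days beyond it, so I have no reason to request another cohort. I will count the slides as asked.

After confirming that interstitial cells took up label, I will calculate 100 × EdU-positive, probe-positive nuclei / all probe-positive nuclei, separately for border and infarct. Shams and remote muscle will give me the background. I will aim for about 25 positives per estimate, which means roughly 20% counting error, and treat each mouse as one replicate.

The report will describe this as cumulative labeling over three weeks. It answers the question about DNA synthesis, though it cannot tell us whether any cells divided.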